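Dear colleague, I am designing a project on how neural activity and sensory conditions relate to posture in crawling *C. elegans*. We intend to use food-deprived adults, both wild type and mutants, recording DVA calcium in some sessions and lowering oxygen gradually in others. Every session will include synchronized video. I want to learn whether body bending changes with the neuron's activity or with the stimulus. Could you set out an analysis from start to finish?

Plan on measuring undulation and turning as well as total bending. In food-deprived adults crawling forward, DVA peaks are accompanied on average by briefly stronger undulation and weaker turning, with no clear change in the total. A gradual oxygen decline reduces undulation and increases turning, and the total changes only slightly. The opposite changes probably cancel, but separating them is worthwhile whatever the reason.

1. Convert each frame's midline to signed angles between segments; 24 will do. Inspect coiled postures, which may not yield a trustworthy midline.

2. Pool wild-type postures and run principal component analysis. The resulting shapes are the eigenworms. Apply the same set to any genotypes or conditions you compare directly. A separate set for each imaging line is workable.

3. Split the posture, which is the step that matters most. Subtract from each angle its mean over time and project onto the eigenworms. Reconstruct the undulation mode from the first two and the turning mode from the remainder, restoring the means after reconstruction.

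4. For every frame, calculate amplitude = |angle 1| + |angle 2| + … + |angle 24|, separately for undulation, turning and the original posture. The mode amplitudes generally do not add up to the total, so never obtain one by subtraction.

5. Restrict the analysis to forward movement. When selecting calcium peaks, exclude both reversals and pauses, as each also comes with raised DVA activity.

6. Average the three amplitudes around an identical set of peaks, comparing windows of one to two seconds before and after. Do so even if correlations over entire recordings are close to zero, because they miss these short changes too.

7. For the oxygen sessions, average the same three amplitudes over the course of the decline.

8. Use animals as the replicates in all statistics.

The peak averages cannot distinguish DVA causing the posture change from DVA sensing it, so describe them as an association. Make all three amplitudes standard outputs, and consult both modes before calling bending unaffected.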